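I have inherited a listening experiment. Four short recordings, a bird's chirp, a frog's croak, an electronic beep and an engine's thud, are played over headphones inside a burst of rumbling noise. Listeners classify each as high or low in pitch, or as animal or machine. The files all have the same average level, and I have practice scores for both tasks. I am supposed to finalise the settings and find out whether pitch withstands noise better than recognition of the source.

Most people would turn up the noise until average accuracy looked right. But rumble probably buries the croak and thud first, so hearing nothing would suggest "low" while revealing nothing about source. Pitch could win through guessing.

I will therefore run sound-present/sound-absent trials, half containing only noise, at several levels. For each listener and recording, I will compute d′ = z(hit rate) − z(false-alarm rate). I will adjust each recording's level until mid-range detection matches, then use those levels in both tasks. The fix is untested, so I will recheck detection throughout.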